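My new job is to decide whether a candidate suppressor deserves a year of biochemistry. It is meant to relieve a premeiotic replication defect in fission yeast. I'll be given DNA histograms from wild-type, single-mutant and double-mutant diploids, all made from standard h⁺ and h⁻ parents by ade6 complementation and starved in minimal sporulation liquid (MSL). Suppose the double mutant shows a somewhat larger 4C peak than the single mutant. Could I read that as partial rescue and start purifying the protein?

First I need to repeat the comparison in diploids that enter meiosis more uniformly, because the whole decision rests on a partial effect.

Ordinary ade6 diploids can include cells that mate or don't express both mating types, even in wild type. Instability at mat1 is the likely reason, though it isn't proven. A larger 4C peak could therefore mean rescue, more cells entering meiosis, or more fused pairs. The histogram can't tell me which, and I don't know how common such cells are in these cultures.

1. I'll put each genotype into P and M parents that both carry nonswitching H1Δ17, linked to different antibiotic markers. I'll include the suppressor alone.
2. I'll mate them on malt extract, streak the next day onto yeast extract with both antibiotics, and keep several double-resistant clones. The selection may provide some of the benefit, so I won't skip it.
3. I'll start fresh cells at OD600 0.025 in 20 ml of MSL containing nitrogen but no amino acids. Once they reach 0.3–0.5 overnight, I'll wash three times in nitrogen-free MSL and resuspend in 25 ml at 0.5.
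4. I'll take a time course, since these strains needn't be synchronous, and analyse all nonclumped cells. Starved mei3Δ will mark 2C, and starved mei4Δ will mark 4C.
5. I'll look at every genotype under the microscope. The wild type should sporulate within 24 hours without mating.

Could I avoid the construction? Adding map3 and mam1 promoter reporters and gating on small, double-positive cells would let the old strains distinguish arrest from replication. That is a qualitative answer, though, and I need to measure a modest shift.

I'll treat the original peak as a lead, and begin purification only if the extra replication holds across independent rebuilt clones.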